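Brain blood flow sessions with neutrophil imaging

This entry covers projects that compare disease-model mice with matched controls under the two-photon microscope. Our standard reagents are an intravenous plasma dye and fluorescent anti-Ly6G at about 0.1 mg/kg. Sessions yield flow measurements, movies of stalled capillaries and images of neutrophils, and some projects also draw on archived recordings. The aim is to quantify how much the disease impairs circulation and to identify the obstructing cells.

1. Measure resting flow before any antibody goes in, or use an antibody-free cohort, and report that deficit. This step matters most. A dose too low to deplete neutrophils can still raise flow in amyloid mice, probably by weakening their grip on endothelium. Controls have little stalling to relieve, so treating both groups alike does not remove the bias.

2. Score baseline stalls with plasma dye alone. Stuck cells appear as motionless shadows, so counting them requires no antibody.

3. Inject anti-Ly6G last to identify the cells. Stall numbers and durations may be reduced from then on. Finding some labelled cells still trapped does not rule out partial rescue.

4. Check the effect at our dose in your line. The low-dose evidence is narrow, the mechanism is inferred, and results from other labs are mixed. Extension to non-amyloid disease also needs testing. In both genotypes, track the same regions from before injection to the end of a normal session. Include vehicle or isotype animals because preparations drift, and test the genotype-by-treatment interaction because unequal responses create the bias.

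5. For archives containing only post-antibody flow, perform step 4 in age-matched mice. Estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a), where d is the archived fractional deficit and a and w are the antibody-evoked fractional rises in model and control mice. This divides out each group's response. Carry through all three uncertainties, and check that the estimate agrees with the calibration animals' baseline deficit.

6. If you cannot calibrate, write "deficit after anti-Ly6G, probably an underestimate of the untreated deficit". A tight confidence interval offers no protection against this bias. Never import a correction factor, since the response may depend on dose and model.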